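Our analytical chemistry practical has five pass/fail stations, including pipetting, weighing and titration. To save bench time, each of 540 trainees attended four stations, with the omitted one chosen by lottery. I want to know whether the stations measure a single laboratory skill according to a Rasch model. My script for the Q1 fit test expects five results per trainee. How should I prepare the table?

Estimate trainee skill θ and station difficulty δ from attempted stations only, using marginal maximum likelihood. For each omitted station, compute p = 1/(1 + exp(δ − θ)) and enter a pass if a fresh uniform random number between 0 and 1 falls below p. Then run Q1, but report the original difficulties.

Entering the likelier result would make omitted stations perfectly predictable. Despite your lottery, Q1 could then reject a valid exam more often than not, even after refitting. Evidence across designs is thin, so check false rejections by simulating your rota.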